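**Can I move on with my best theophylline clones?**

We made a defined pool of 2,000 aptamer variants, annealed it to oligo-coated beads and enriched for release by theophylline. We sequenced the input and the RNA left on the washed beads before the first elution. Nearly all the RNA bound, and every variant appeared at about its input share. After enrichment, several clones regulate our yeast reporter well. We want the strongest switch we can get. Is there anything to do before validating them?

Pools like yours are shaped by two filters, attachment to the oligo and release by ligand. The first can remove excellent regulators whose folds conceal the docking site, and that is when a parallel ligand-column selection pays. Your washed beads held every variant in its original proportion, so attachment excluded nothing and there is no such group to rescue. Carry on with your clones. Retransform the best, check dose response and specificity, and then adjust their closing stems for greater regulation.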